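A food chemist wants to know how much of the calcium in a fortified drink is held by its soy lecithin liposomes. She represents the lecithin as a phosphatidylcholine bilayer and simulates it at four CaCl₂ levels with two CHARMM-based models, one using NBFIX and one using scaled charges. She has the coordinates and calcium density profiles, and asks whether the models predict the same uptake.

Begin with what enters a profile. Water penetrates the headgroups, so a slice at depth z holds two populations:

ρ(z) = ρ_contact(z) + ρ_hydrated(z).

NBFIX adds short-range repulsion that shrinks the first term, while hydrated ions can still occupy that slice. The sums can therefore look alike although NBFIX binds far less calcium.

Distance to oxygen separates the terms. Let dᵢ be ion i's shortest periodic distance to any phosphate or ester carbonyl oxygen. Then

B = ⟨number of ions with dᵢ < 0.325 nm⟩ / lipids in both leaflets,

averaged over frames. Taking the shortest distance counts a bridging ion once. Verify that the cutoff matches each model's first Ca–O radial distribution minimum, and that ions repeatedly attach and leave.

Uptake drains the solution, so equal recipes give unequal concentrations. Plot B against c = 55.5 M × ions/waters, counted farthest from the bilayer, and compare the curves.

If she later adds phosphatidylserine, its carboxylate oxygens join the selection. She must then rerun both models, because NBFIX may no longer bind less.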